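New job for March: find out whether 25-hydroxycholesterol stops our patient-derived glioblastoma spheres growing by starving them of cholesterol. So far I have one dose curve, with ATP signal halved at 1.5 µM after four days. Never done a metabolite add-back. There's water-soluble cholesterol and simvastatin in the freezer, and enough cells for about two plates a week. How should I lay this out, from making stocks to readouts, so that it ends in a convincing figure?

Build the figure around whether cholesterol shifts your 25-HC dose curve. Make 10 mM 25-HC in ethanol and store aliquots at −20 °C. Dissolve the soluble cholesterol in water, calculating from its cholesterol content, usually about 4% of the powder. The rest is methyl-β-cyclodextrin.

In week one, seed about 2,000 cells per well in low-attachment 96-well plates. Test 2.5 to 40 µM cholesterol with and without 3 µM 25-HC, and choose the lowest dose that rescues without affecting growth alone. On the second plate, titrate simvastatin (0.1 to 10 µM) with and without cholesterol. Rescue may be partial because statins also deplete isoprenoids.

Next, run eight 25-HC doses (0.1 to 10 µM) with and without cholesterol, in triplicate with matched solvent and PBS in the edge wells. Photograph and read ATP on day four. Aim for three independent runs, ideally in two lines.

Cyclodextrin can trap 25-HC and mimic rescue, so include a carrier-only control and confirm with LDL (25 to 50 µg/mL). Use your remaining cells for 24-hour qPCR (HMGCS1, LDLR and ABCA1) and 48-hour cholesterol per unit protein, comparing vehicle, 25-HC, cholesterol and both. In some cells, soluble cholesterol restores the genes that 25-HC represses. If HMGCS1 and LDLR recover in yours, it may simply have cancelled the inhibition, so that rescue can't establish starvation.

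The convincing figure shows synthesis genes and cholesterol falling first, then growth restored by both cholesterol sources while those genes stay low, with cell counts confirming the ATP result.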